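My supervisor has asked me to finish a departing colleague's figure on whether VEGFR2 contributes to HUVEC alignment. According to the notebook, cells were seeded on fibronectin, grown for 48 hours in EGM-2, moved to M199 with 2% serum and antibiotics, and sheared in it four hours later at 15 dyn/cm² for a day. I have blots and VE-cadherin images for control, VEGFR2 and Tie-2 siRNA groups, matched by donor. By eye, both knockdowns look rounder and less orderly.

Before measuring anything, I want to know whether this setup could show a VEGFR2 requirement. Trouble arises when HUVECs are sheared in EBM-2 with 2% serum, because they then align and elongate despite the knockdown, even though flow still phosphorylates the receptor. These cells were sheared in M199, where the requirement shows with or without growth supplements. EGM-2 was used only for growing them, which is fine. I can go ahead with the ordinary comparison and have no reason to order more flow runs.

1. I will check the blots to confirm that each siRNA depleted its target.
2. I will inspect the monolayers for gaps, especially in the Tie-2 group, which can detach slightly under these conditions.
3. With the group labels hidden, I will outline more than 500 cells per channel from at least five fields and fit an ellipse to each.
4. I will calculate elongation by dividing the long axis by the short one, and take orientation from the angle between the long axis and the flow.
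5. Using the same angle cutoffs throughout, I will count parallel and perpendicular cells separately. I will summarize everything by channel, since neighboring cells are not independent replicates.
6. I will confirm that controls aligned with the flow and that Tie-2 depletion reduced alignment and elongation, as this positive control should.
7. I will compare VEGFR2 knockdown with control, accounting for donor, and report the differences with confidence intervals.

If the measurements agree with my first impression, the straightforward reading stands: VEGFR2 is needed for normal alignment and elongation in this experiment. I will plot one point per channel, put the medium, serum, shear and duration in the legend as usual, and send the figure to my supervisor.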